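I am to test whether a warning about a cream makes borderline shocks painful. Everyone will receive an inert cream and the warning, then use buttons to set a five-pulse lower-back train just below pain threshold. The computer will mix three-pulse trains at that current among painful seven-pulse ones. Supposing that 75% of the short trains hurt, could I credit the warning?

Most readers would ask about skin irritation, but the cream is inert and is already present during calibration. What bothers me is that a level chosen by the participant is later imposed on them. Sensations that people command and foresee probably hurt less, and intervening pain may sensitize them. Here the buttons supply the control and the computer removes it, so I could credit the warning with pain that would have occurred anyway.

A self-set threshold can hurt on roughly three quarters of test trials, despite a lower target and two fewer pulses. My 75% would therefore establish nothing about the warning, and repeating the calibration wouldn't rescue it. I need warned and unwarned conditions at the same current, compared within each person. First I'll pilot the real trial mixture, aiming for about 50% painful across conditions. If it runs high, I'll try two pulses and pilot again, since that correction is untested.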